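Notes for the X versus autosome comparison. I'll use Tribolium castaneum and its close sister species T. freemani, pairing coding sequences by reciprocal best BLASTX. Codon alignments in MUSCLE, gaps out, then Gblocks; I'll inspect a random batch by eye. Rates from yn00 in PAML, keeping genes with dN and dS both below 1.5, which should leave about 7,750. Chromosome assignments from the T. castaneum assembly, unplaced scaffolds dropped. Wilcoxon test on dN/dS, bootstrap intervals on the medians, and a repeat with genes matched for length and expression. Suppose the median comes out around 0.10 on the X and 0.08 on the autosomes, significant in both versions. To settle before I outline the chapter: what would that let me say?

We have a median ratio about 25% higher on the X, and it survives matching for length and expression. Let's imagine the chapter nevertheless turned out wrong, and work backwards.

Could the excess be bad sequence or alignment? Errors push dN/dS upwards, and bootstrapping would faithfully reproduce them. But to move the median from 0.08 to 0.10, they would have to be widespread and concentrated on the X. Sister-species coding sequences generally align well, and we have trimmed and inspected them, so that is unlikely. Reciprocal matching and the divergence cutoff lose some fast genes, but that mainly limits our claim to alignable orthologs.

Could it be the denominator? Neither the test nor the matching tells us which half of the ratio moved. A dS that is 20% lower on the X would give the whole difference. If that came from a lower mutation rate, though, dN would fall too and the ratio would largely hold. We would need substantially stronger selection on X-linked synonymous sites to mislead us, which is possible but not the likeliest explanation. Plotting dN and dS separately will show whether the absolute amino acid rate is also higher.

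The easiest place to go wrong is naming the cause. Exposure of recessive beneficial mutations in males can raise the ratio, but so can weaker purifying selection with a smaller effective population size. Medians of 0.10 and 0.08 fit either.

So we can say that X-linked orthologs show a modest faster-X effect between these species, with median dN/dS about 25% above the autosomal value, not explained by gene length or expression level. That is a sound basis for the chapter. We should leave adaptation versus relaxed constraint open, since separating them needs polymorphism data, for example in a McDonald–Kreitman analysis.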